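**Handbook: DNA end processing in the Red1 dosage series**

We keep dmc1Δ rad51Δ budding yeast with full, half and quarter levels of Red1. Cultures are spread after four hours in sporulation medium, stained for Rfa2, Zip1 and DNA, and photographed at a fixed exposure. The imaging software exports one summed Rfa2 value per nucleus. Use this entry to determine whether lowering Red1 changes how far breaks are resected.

1. Set the nuclear sums aside. RPA forms large clumps in DAPI-poor regions, more often as Red1 falls, which can mimic extra resection.
2. Stain rad50S versions of each dosage. They make unresected breaks yet still form clumps, revealing signal unrelated to resection.
3. Choose clump area and DAPI cutoffs on those controls, then apply them blind to prevent bias.
4. Score clumps separately from chromosomal foci and tracks. Keep affected nuclei, because exclusion biases strains unequally.
5. Judge tract length by hotspot Southern blot, since masked intensity remains unvalidated.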